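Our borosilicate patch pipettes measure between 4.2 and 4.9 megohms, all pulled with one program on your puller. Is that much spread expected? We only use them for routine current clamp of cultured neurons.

Yes, that spread is expected, and it is quite good for a single program. You are within about 8% of the middle of your range, and anything from roughly 3 to 6 megohms works well for whole-cell current clamp of cultured neurons. Small differences in the glass, filament temperature and room humidity easily account for it, so I would leave the program alone and use them all.

Access resistance after break-in will vary much more between cells than your pipettes do. Balance the bridge and adjust capacitance neutralization for each cell, then recheck the bridge during the recording. Access below about 20 to 25 megohms, staying within about 20% of its starting value, is a common criterion.

Note today's typical resistance, measured in your usual solutions, as a reference. If it later drifts by a megohm or more, or you change the filament or glass lot, rerun the ramp test or equivalent heat calibration before editing anything else. To bring resistance down, lower the heat or velocity slightly, one setting at a time.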